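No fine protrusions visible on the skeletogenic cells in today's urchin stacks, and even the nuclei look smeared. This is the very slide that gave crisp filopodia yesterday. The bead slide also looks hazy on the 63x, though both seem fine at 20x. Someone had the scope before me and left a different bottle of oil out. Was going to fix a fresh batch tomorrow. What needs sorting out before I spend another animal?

The 63x most likely has mixed or wrong oil on it. Hazy beads put the fault in the optics, so hold off fixing.

1. Clean the objective and both coverslips with lens tissue and the facility's approved solvent, since oil left on slides recontaminates the lens.
2. Check the immersion type on the barrel and any correction collar, then apply the correct medium without bubbles.
3. Image the beads. If they're sharp, try yesterday's slide, and carry on once filopodia reappear.
4. If they're still hazy, try a fresh bead slide, then ask the manager to inspect for dried mountant, scratches or oil inside the lens. Borrow another high-NA objective meanwhile.

Ask the previous user what they applied, and retake today's stacks, as the filopodia are probably still there.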